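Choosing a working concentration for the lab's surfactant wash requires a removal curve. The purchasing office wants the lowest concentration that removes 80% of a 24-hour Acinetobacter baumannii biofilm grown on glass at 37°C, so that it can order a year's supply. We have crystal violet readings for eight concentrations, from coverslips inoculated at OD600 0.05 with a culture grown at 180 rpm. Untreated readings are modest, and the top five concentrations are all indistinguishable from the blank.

1. Hold the order. With so little starting biofilm, partial and nearly complete removal can both disappear into background, and refitting the curve cannot separate them.
2. Regrow the starter in low-salt LB for about 24 hours at 37°C with no shaking. This is the essential correction, because static starters produce much heavier films than shaken ones even when inoculum densities match.
3. Mix at harvest and dilute immediately to OD600 0.05. An intervening shaken culture could cancel the improvement.
4. Check untreated coverslips from at least three independent starters of each kind, matched for age and OD, because the gain cannot be assumed. One fifth of the blank-corrected static signal should clearly exceed the background scatter.
5. Repeat all eight concentrations with static starters. Leave the old readings out, since pooling would confuse starter history with dose.
6. Calculate percentage removal as 100 × [1 − (treated − blank)/(untreated − blank)]. Base the order on the lowest concentration that consistently reaches 80%. This supports a claim about biomass removal only, because the dye does not measure survival.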